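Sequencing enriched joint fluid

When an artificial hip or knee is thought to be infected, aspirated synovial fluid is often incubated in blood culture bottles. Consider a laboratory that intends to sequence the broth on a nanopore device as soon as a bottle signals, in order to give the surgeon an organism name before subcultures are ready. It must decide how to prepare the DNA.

Measure the human share before trying to reduce it. In positive cultures of blood, microbial DNA usually dominates, and perfect depletion would add just 60% or so. The depleting MolYsis and QIAamp DNA Microbiome kits also produce impure, unusable nanopore material from those cultures in at least one laboratory.

Joint fluid may behave differently. Extract 1–1.5 mL of untreated broth from several positive bottles with QIAamp BiOstic Bacteremia, sequence it, and count and remove human reads computationally. Keep this direct route unless most bases prove human and coverage is inadequate.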